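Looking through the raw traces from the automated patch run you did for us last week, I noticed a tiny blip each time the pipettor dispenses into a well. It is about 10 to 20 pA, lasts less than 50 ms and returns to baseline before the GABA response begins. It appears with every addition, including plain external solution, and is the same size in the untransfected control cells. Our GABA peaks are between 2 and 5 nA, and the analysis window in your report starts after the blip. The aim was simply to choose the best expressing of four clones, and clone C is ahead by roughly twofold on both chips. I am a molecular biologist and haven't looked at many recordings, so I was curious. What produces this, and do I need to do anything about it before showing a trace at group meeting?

That blip is a harmless liquid addition artefact, and you don't need to do anything about it. When the pipettor dispenses, the brief pulse of flow and pressure nudges the cell and its seal, and can slightly disturb the electrical conditions in the well. The amplifier is sensitive enough to register this as a small transient current. It is very common in automated patch recordings.

You have already made the checks an electrophysiologist would make. It appears with plain external solution, so it isn't caused by GABA, and it is the same in untransfected cells, so it doesn't come from your receptor. Its quick return to baseline also shows that the seal survives the addition.

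It has no bearing on your choice of clone. At 10 to 20 pA against peaks of 2 to 5 nA, it is at most 1% of the signal, and it falls outside the analysis window anyway. A twofold lead on both chips is a good reason to go ahead with clone C.

For group meeting, show the trace as it is, with a bar marking the GABA application and scale bars for current and time. A typical trace from each clone on the same scale will make the comparison clear, and the blip will barely be visible. If anyone asks, you can say, "That's the dispensing artefact, which we also see with buffer alone."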